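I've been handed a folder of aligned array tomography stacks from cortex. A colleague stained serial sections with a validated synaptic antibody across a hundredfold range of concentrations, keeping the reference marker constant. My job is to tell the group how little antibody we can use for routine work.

A rushed answer would approve the weakest stain because its puncta are just as often synaptic. That stain could be missing most synapses. With normalization and size filtering, I should expect puncta on and off synapses to drop out together, leaving their ratio looking healthy.

So I need synapses per unit volume. I'll standardize each channel by its own mean and SD, then apply the standard normal cumulative distribution. Next I'll multiply probabilities over 0.2 × 0.2 µm and demand two consecutive sections. I'll combine channels within 0.2 µm if the markers colocalize, or 0.6 µm if they are adjacent. My cutoff starts at 0.9 and gets locked after a visual check.

Then I'll recommend the last dilution before density declines, unless going further buys a large rise in synapses per candidate punctum. That ratio would be my main score if I were comparing antibodies.

Its flatness isn't well replicated, so I'll graph it beside density and avoid reading much into a little bump.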